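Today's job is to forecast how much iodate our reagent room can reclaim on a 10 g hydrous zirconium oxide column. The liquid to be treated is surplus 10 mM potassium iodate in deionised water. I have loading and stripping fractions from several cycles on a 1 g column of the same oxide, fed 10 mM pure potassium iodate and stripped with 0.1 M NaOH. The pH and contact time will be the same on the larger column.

These numbers arise as iodate binds to the oxide, mostly by exchange on protonated hydroxyl groups, and hydroxide then releases it. After concentrated loading without competitors, some resists release. That portion depends on the feed and largely vanishes when the iodate is more dilute and sulfate is present. A pure-iodate run would therefore understate recovery from such water.

Is anything changing here? Our surplus is itself 10 mM iodate in deionised water, with matching pH and contact time. The small column has already seen the service conditions, so I can use its results directly.

1. For each cycle, I'll calculate uptake as q = Σ(C₀ − C)ΔV/m. Here C₀ is the feed concentration, C and ΔV are each effluent fraction's concentration and volume, and m is 1 g. The sum runs until the effluent settles at the feed concentration.
2. I'll add up concentration times volume for the NaOH fractions, through to negligible release, and divide by m to get the release per gram.
3. Dividing that release by q gives recovery. For fresh oxide I expect uptake near 1 mmol/g, with roughly a tenth to a fifth staying behind, but our own measurements will set the forecast.
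4. I'll confirm the accumulated shortfall by having the used solid analysed for iodine.
5. I'll multiply uptake and release per gram by 10 g to get the amounts captured and reclaimed on the larger column. The first cycle gets its own line, and the later cycles supply the figure for routine use.
6. The operating instructions will call for a brief rinse before stripping. Afterwards, the operator should rinse again and pass 0.1 M HCl until the outlet pH matches the inlet, which restores uptake.

Any confirmed residue is a loss we should expect with this liquid. I'll include it as measured and send the reagent room the scaled figures.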